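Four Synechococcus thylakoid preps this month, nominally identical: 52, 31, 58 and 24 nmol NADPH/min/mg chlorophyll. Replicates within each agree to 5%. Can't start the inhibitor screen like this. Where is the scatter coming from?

My bet is variable cell breakage. Your best rate is 3.5 µmol/mg chlorophyll/hour, plausible in dim light but low at saturation, so check the light and units, then compare your best and worst preps side by side.

1. Breakage washes out soluble carriers. Add 5 µM cytochrome c6 or plastocyanin, 5 µM ferredoxin and 0.2 µM FNR. If rates converge, supplement routinely.
2. Coupling varies. If 5 µM FCCP closes the gap, screen uncoupled.
3. Heating or culture age affects PSII. If DCPIP reduction differs, standardise harvest density, breakage cycles and cooling.
4. Unbroken cells add chlorophyll without contributing activity. Check by microscope and repeat the clearing spin.

If the gap persists in dim light, see whether saturating light closes it, since preps may lose different amounts of phycobilisome antenna, especially with EDTA present.

You needn't eliminate the scatter to start. Pool active preps, freeze single-use aliquots at −80 °C, and normalise to solvent controls, with a DCMU reference on every plate.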